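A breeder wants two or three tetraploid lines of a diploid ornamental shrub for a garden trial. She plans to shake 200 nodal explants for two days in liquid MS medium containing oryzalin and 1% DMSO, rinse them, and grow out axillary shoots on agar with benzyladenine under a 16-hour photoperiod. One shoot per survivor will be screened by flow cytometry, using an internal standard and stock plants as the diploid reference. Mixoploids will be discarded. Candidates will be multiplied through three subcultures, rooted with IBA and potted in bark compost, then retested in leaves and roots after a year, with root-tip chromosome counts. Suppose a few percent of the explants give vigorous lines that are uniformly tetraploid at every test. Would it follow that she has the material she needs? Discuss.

Oryzalin acts on individual dividing cells within a layered bud, so our first concern is a shoot that has doubled in only some of its tissues. Such a chimera could pass an early test and later produce diploid growth in the garden.

Let's see whether one could slip through here. A leaf contains descendants of the different meristem layers, so a diploid layer should normally leave a diploid peak in flow cytometry, and she discards mixoploids. A small sector might escape the first screen, but three subcultures and a year of growth give it opportunities to disappear or become detectable. Adventitious roots arise from inner tissues, giving us a separate check on the interior of the stem. With both leaves and roots uniformly tetraploid, hidden chimerism becomes unlikely.

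Could the measurement itself fool us? Diploid cells that have replicated their DNA contain as much as resting tetraploid cells, but a diploid plant would still show its lower peak. The internal standard controls for staining and instrument shifts, the stock plants establish the baseline, and chromosome counts independently confirm the doubling.

Then we count the lines. A few percent of 200 is roughly four to ten, against a requirement of two or three. Because she takes one shoot per explant, these represent separate doubling events. Lingering effects of oryzalin or benzyladenine could impair rooting or growth, but these lines have already multiplied, rooted and remained vigorous after a year in compost. We don't yet know whether they flower better, tolerate winter or carry subtle changes from tissue culture, but judging their performance is the purpose of the garden trial. Fertility would matter for later crossing, which goes beyond her present aim.

On the stated outcome, she would have the material she needs, and she should go ahead as planned. I am quite confident of this, because the remaining risk of undetected diploid tissue is small after agreement across different organs, two methods and a year of growth.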